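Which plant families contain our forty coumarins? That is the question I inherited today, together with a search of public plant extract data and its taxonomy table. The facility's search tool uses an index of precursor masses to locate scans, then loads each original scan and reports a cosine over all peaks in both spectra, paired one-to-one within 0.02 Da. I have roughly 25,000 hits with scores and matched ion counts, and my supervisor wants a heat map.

The usual route is to filter on the reported cosine, add the metadata and count, and it overcounts when the tool scores simplified spectra. Peaks that argue against a match can disappear in the simplification, so each hit then has to be scored afresh from its raw scan.

Our tool does have an index, but it only locates scans by precursor mass. The score itself comes from the original spectra with all peaks included. Any conflicting fragments have therefore already pulled the cosine down, and recalculating 25,000 values would add nothing.

So I will use the scores as delivered. I will take hits above 0.7 with a minimum of three matched ions and view some plots near that boundary to see that it is sensible. Then I will merge in the taxonomy and fill the heat map with distinct samples per family, checking that the pattern does not simply reflect instrument type. The caption will say that these are putative matches, since coumarin isomers can fragment alike, and that a blank cell does not prove a family lacks the compound.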